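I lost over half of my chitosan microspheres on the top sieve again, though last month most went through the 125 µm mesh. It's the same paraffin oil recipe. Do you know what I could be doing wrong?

Most likely the spheres are sticking together, although they could also be forming larger. Put a pinch from the top sieve under a microscope, beside last month's material if you have any, because the two need different fixes.

If you see clusters of small spheres, suspect leftover oil or incomplete hardening. Wash a portion three times with hexane or petroleum ether, then with acetone, dry it in a thin layer and sieve again. If it passes, washing or drying was the problem and you can probably rescue the batch. If the clusters stay fused, use fresh crosslinker next time, add it slowly and keep stirring for the full curing time. Check your surfactant too, with 1 to 2% Span 80 being typical.

If you see large single spheres, the emulsion was coarser. Look first for weaker mixing from a different stirrer, impeller height or batch volume, then for a thicker chitosan solution from a new lot, or a change in oil temperature. If you stir magnetically, use last month's plate and bar, since another model can mix differently at the same rpm setting. Restore whatever changed, or raise the speed by about 20%, and check the droplet size before adding crosslinker.

If the spheres are small and separate, the mesh is probably clogged or static is holding them back. Clean and dry the sieve and use smaller loads, or wet sieve in ethanol, since water swells chitosan.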